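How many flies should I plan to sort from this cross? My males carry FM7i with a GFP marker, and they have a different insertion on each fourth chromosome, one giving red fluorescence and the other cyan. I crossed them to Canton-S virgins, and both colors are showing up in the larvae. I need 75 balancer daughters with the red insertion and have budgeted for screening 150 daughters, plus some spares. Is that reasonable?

Yes, it is. That estimate would be unsafe with FM7-A, Tb¹, an X;4 translocation whose males depend on an unmarked fourth carrying the X tip and rDNA. Daughters inheriting the other fourth can then be scarce. Your males carry FM7i, and both their fourths are accounted for by the insertions, so ordinary segregation applies. Every regular daughter gets the balancer, and half get red, giving 75/0.5 = 150 daughters on average. Raise about 200 to allow for chance and handling losses, and keep the red ones.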